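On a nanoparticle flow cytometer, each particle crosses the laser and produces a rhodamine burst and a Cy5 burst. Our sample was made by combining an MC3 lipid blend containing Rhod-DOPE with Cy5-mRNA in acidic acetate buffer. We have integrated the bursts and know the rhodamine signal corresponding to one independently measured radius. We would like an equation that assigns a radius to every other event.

A burst counts dye molecules. Confinement to the shell would give I ∝ r², but anionic Rhod-DOPE probably accompanies mRNA into the cationic lipid core during mixing. Expect I ∝ r³, and therefore

r = r₀(I/I₀)^(1/3),

where r₀ and I₀ are your reference values. Taking a square root would stretch a twofold radius difference to 2.8-fold. Since cargo also grows as r³, Cy5/rhodamine should barely depend on size.

Core location is inferred, so check that log rhodamine against log Cy5 has a slope near 1. Labelled PEG-lipid, which reports area, should give 2/3 with uniform loading.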